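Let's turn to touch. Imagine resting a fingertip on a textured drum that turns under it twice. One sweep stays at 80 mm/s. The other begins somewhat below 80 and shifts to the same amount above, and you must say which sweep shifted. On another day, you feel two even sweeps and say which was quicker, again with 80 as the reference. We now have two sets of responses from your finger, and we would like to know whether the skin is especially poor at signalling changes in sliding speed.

Take a sweep going from 70 to 90. You might call that a signal of 20. But you could answer without ever feeling the shift, just by noticing that one sweep finished at 90 and the other at 80. If your ordinary threshold is 10 and I write down 20, I have doubled it by bookkeeping. If I then divide by 70, I make you look worse still.

So I fit your accuracy against finishing speed minus 80, and your other session against test speed minus 80. I read both at the same percentage correct and divide each by 80. The entire shift goes in a separate, labelled analysis.

Next I take the ratio of those thresholds, shifting over even, with a confidence interval. Assuming equal, independent Gaussian noise, comparing finishes predicts 1, and comparing the shifts themselves predicts about 0.71. I suspect a real cost only when the ratio is reliably above 1.

Evidence about which strategy people use is thin. To isolate the shift itself, vary base speed widely between sweeps.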